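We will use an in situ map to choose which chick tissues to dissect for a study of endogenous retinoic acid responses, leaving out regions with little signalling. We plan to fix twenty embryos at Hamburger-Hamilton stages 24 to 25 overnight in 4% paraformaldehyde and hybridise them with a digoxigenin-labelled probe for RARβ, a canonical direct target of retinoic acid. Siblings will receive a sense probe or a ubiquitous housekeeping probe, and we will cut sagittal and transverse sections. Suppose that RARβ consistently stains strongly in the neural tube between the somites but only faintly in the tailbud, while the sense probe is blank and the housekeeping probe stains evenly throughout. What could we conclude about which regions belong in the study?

A faint tailbud could simply mean poor probe penetration or degraded RNA, but either would also weaken the housekeeping signal there, and that is even. The blank sense control likewise argues against trapped reagent or endogenous enzyme activity explaining the strong neural tube. With twenty consistent embryos and two section planes, we are also unlikely to have missed a sizeable domain. We can therefore trust that the two regions differ in RARβ RNA.

The harder step is getting from that RNA to retinoic acid signalling. A direct target needs ligand, but its output also depends on receptors, cofactors and accessible chromatin, all of which vary between tissues. Strong staining suggests that these requirements are met together. Faint staining could mean either that ligand is scarce or that this particular gene responds weakly while others respond well. Neither control separates those possibilities, since neither shows that tailbud cells can express RARβ strongly.

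That ambiguity matters at this age. The early tailbud is protected from retinoic acid by CYP26A1, which makes a faint signal look reassuringly familiar. By stages 24 to 25, however, elongation is ending, caudal FGF8 and CYP26A1 are declining, and the chick tailbud expresses the synthetic enzyme RALDH2. It therefore has a local source just as its protection wanes. We would risk discarding a tissue in which endogenous retinoic acid is helping to end axial growth.

We can include the neural tube with good confidence, but this map cannot justify excluding the tailbud, and we should keep it in. We are sure of that limit on the inference, though less sure how strong the tailbud response will be. Before dropping any faint region, we should test fresh explants on retinoic acid reporter cells for local activity, and check whether a brief receptor antagonist treatment changes several target transcripts in that tissue. Only a region negative in both should be left out.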